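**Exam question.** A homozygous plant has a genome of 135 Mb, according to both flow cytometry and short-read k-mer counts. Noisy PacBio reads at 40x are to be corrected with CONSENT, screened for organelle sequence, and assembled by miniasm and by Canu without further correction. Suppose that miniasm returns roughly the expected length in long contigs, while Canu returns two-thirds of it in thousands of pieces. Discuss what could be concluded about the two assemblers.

**Model answer.** A short assembly usually raises doubts about the genome size estimate, but here two independent methods agree on it.

The weakness is that identical input is being treated as an equal test, although one program normally prepares that input for itself. Stages developed together may rely on each other in undocumented ways. Once one is replaced, the outcome measures compatibility with the replacement as well as the merit of the program.

CONSENT has displaced Canu's corrector, so the result would understate what Canu can do. It would be wrong to infer that Canu collapses this plant's repeats, or that miniasm's success clears the reads for every use. Errors left by CONSENT might fail Canu's more demanding overlap and trimming criteria, but that remains a hypothesis.

One could conclude only that this combination performs badly. That is a recognised behaviour: on genomes of around 100 Mb, using CONSENT instead of Canu's correction can divide NGA50 by about 13 to 30, and on real reads can remove a third of the assembly.

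Canu should be rerun from raw reads before any parameters are tuned, which should bring its length close to 135 Mb, though it may still trail miniasm. Miniasm should also be run on raw reads and polished, since it too can be fragmented by prior correction. These whole pipelines should be ranked on the real reads, as simulations can reverse the order, using contiguity, base accuracy and the share of the genome in contigs over 50 kb.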